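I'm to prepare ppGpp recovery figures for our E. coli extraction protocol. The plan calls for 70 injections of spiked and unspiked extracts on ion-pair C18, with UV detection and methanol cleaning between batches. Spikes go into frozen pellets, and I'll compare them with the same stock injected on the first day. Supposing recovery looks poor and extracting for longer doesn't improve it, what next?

An inaccurate stock concentration would cancel, since spike and reference share it. They don't share a column history, though. Where sample residues outlast cleaning, signal lost during measurement gets blamed on the preparation.

After 30–50 injections, far short of a 250-run lifetime, ppGpp can split, probably owing to accumulated divalent metals. Missing the flat component would exaggerate my extraction losses, and dividing by that recovery would inflate later results from a clean column.

I'd therefore reinject the standard, clean with 50 mM EDTA at pH 8.0, and inject it again, expecting a deformed peak to recover. The column must tolerate that pH and needs 5% acetonitrile rinses on both sides, then ion-pair reloading. I'll make that wash routine, starting at every 20–25 injections, and run standards alongside the extracts. Real recovery may still be only about half. If the spike can't be integrated reliably on a washed column, I'll determine recovery by anion exchange.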